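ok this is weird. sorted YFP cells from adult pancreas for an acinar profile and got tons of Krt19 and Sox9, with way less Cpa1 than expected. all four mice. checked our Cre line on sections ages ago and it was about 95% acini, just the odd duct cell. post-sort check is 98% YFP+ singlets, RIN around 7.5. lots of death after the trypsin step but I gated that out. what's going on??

My best bet is that your dissociation is killing the acinar cells, so the few labelled ducts dominate the survivors. Acini are fragile and ducts are tough. Gating out dead cells hides that selection, and 98% YFP+ says nothing about identity.

1. Check for selective loss first. Cytospin freshly sorted cells and stain for amylase or CPA1 plus KRT19. Mostly small, KRT19-only cells would fit. Check your scatter gates too, since acinar cells are large and very granular.
2. Restain sections from this cohort for YFP and the same markers. Duct labelling may have changed with age, breeding or tamoxifen regimen. If so, exclude ducts with DBA lectin or CD133.
3. If many cells carry both markers, consider acinar-to-ductal metaplasia. That mainly applies with injury, mutant Kras or culture before sorting.

Next time, drop the trypsin. Start with about 1 mg/ml collagenase P for 10 to 15 minutes at 37°C, with 0.1 to 0.2 mg/ml soybean trypsin inhibitor and 1% BSA throughout. Use wide-bore tips, keep everything cold afterwards, and sort through a 100 or 130 µm nozzle into lysis buffer. Before sequencing, compare Cpa1 and Krt19 by qPCR in intact tissue, digest and sorted cells to see where the acini disappear.

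If viability stays poor, skip sorting and use gravity-settled acinar clusters, which are usually pure enough for a bulk profile.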